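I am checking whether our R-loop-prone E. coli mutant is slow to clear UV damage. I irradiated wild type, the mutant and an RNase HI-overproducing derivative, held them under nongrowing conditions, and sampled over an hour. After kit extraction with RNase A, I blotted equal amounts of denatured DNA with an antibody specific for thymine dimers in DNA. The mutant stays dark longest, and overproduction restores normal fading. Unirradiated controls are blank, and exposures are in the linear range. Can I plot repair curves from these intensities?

Go ahead and plot them. For each strain, subtract its unirradiated background, divide each time point by the corrected time-zero value, and compare the curves across independent cultures.

Residual double-stranded RNA can imitate this kind of rescue when the probe is the hybrid antibody S9.6, which binds it. Those blots need RNase III digestion with and without RNase H. Your probe recognizes thymine dimers, so that cross-reaction does not apply and the digests are unnecessary. Label the axis as the fraction of dimer signal remaining.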